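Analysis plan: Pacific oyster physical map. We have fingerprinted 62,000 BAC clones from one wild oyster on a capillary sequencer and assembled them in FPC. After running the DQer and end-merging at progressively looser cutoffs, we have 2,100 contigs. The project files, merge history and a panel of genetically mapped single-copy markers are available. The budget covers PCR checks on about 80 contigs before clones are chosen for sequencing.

We will rank contigs by questionable (Q) clones divided by total clones, testing those above roughly 20% first. Auditing weak merges would miss false joins from the initial build, which can survive the DQer and stricter rebuilds with their Q clones intact. We will type markers along each candidate and split it only when at least two clones anchor to each of two chromosomes or distant regions. Because support for this threshold is thin and varies between laboratories, we will also test random low-Q contigs and late merges, widening the search if they fail comparably often.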